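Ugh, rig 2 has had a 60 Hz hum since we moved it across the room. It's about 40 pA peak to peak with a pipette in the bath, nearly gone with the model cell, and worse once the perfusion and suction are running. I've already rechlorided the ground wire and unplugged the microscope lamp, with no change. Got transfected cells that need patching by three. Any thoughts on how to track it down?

Your perfusion and suction lines are probably carrying hum into the bath. With a pipette in, watch the trace as you try these in order:

- Disconnect each line at the chamber in turn. Add a drip chamber to break the inflow's saline column, and make the suction draw air with the liquid.
- Move the reservoirs and tubing inside the cage, away from power cords, and empty the waste trap.
- Clean and dry any spills or salt creep under the chamber, which can create a second ground.
- Check that the cage, microscope and manipulators still run to one ground point after the move, then unplug pumps and heaters individually.

If it's still humming at two, lower the bath level and, if the experiment allows, stop the flow during sweeps.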